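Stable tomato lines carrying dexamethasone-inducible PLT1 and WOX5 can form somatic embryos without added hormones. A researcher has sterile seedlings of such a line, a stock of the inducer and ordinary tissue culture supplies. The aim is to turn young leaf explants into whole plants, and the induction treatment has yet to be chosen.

**Why not simply mix dexamethasone into the medium?**

At 10 µM, it blankets the explants with embryo-like structures that stop at the globular stage.

**How should it be supplied?**

Soak an alginate bead in medium containing 10 µM dexamethasone, and place it on the leaf's upper surface, over hormone-free, inducer-free agar. Fewer embryos arise, but they can make plants. Move cotyledonary embryos to medium without inducer.

**What shows that it worked?**

Count cotyledonary embryos and rooted plants per explant. The evidence remains qualitative, so check against solvent-only beads and dexamethasone medium.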